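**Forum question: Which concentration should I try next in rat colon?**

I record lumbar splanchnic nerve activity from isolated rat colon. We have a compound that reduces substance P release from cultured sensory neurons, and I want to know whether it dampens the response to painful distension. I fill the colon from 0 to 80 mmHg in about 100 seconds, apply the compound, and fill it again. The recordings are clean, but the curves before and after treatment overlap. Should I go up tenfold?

**Best answer**

Most people would raise the concentration, but I would change the stimulus first. In mouse colon, a ramp like yours evokes firing with no detectable substance P component, probably because it ends before much peptide is released. Even a perfect release inhibitor could look inactive. Prolonged, high-pressure distension brings out a component worth roughly a third of the response.

1. Add atropine and nifedipine, each at 10 µM, to suppress contractions.
2. Use pilot tissue to find a rate that reaches 120 mmHg in about 10 minutes. The mouse rate is 1 mL/h, but a rat colon holds more, so adjust the rate and then fix it.
3. At that rate, run two reference ramps from 0 to 40 mmHg and confirm that the responses are stable. Keeping them mild should limit early peptide release.
4. Pretreat separate preparations with vehicle, your compound or an NK1 receptor antagonist, such as 10 µM aprepitant. Keep the treatment present throughout.
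5. Run one test ramp from 0 to 120 mmHg.
6. At each pressure, calculate 100 × (firing − resting firing) / (peak increase during the second reference ramp).
7. Compare the curves and their areas between groups, and confirm that compliance is unchanged.

Look at the antagonist group first. If its firing is not reduced, you have not shown that the stimulus recruits substance P, and a negative result for your compound is uninformative.

Keep your brief ramps as a separate test. Inhibition of the long ramp alone fits a peptide mechanism, whereas inhibition of both suggests altered transduction or excitability. To distinguish reduced release from receptor blockade, assay bath substance P with thiorphan and captopril present at 10 µM each.

The evidence is limited and comes from mice, so the antagonist group is also your check that this works in rats. Duration is not proven to be the decisive factor, and 120 mmHg exceeds physiological pressures.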